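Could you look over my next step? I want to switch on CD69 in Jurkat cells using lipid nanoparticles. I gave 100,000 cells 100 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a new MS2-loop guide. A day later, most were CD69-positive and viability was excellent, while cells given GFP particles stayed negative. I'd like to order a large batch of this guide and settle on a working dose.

Your 100 ng of MS2-p65-HSF1 (MPH) stands out. Excess MPH can activate promoters without a targeting guide, which GFP particles cannot reveal, so your guide remains unproven. Hold the order.

Start near 0.8 : 0.00625 : 1 by mass: 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide. That ratio has limited support, so package the RNAs separately and vary only MPH, from 100 to 0.1 ng, plus zero. Run a scrambled MS2-loop guide at every dose. Keep the lowest dose that nearly maximises targeting minus scrambled positivity while scrambled wells resemble untreated cells.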